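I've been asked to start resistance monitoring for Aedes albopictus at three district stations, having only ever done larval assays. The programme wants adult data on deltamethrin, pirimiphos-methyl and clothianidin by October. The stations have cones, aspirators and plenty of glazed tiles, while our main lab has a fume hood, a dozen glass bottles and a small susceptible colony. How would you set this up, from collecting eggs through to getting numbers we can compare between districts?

I'd have the stations collect eggs and do all testing at the main lab, using WHO tubes for deltamethrin and pirimiphos-methyl and WHO bottles for clothianidin. Cones on tiles measure product performance and won't give standard resistance figures.

1. Order tube kits, treated and control papers, technical clothianidin, acetone and MERO now, as delivery can be slow. MERO stops clothianidin crystallising and giving false resistance.

2. Set 20 to 30 ovitraps across each district during the same weeks, collecting every five to seven days. Keep papers damp for two or three days, then dry gently for transport.

3. Rear districts separately at equal density and identify the adults, since Aedes aegypti shares these traps. Allow 450 females per district, or roughly 1,500 eggs, breeding an F1 if short.

4. Use 0.03% deltamethrin papers, 60 mg/m² pirimiphos-methyl papers and 10 µg clothianidin per bottle, confirming these against current WHO guidance before ordering. Coat 250 ml bottles in the hood with the dose in 1 ml acetone containing 1,500 ppm MERO, and dry for 24 hours. Controls get acetone and MERO.

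5. Expand your susceptible colony, practise on it first, and use it to check each batch.

6. For each insecticide and district, expose four replicates of 25 females, plus 50 controls, for one hour. Use sugar-fed females aged three to five days, at 27°C and 75% humidity. Provide sugar afterwards and score mortality at 24 hours. Spread each district's replicates across days.

7. Apply Abbott's correction when control mortality is 5 to 20%, and repeat above that. Report mortality with 95% confidence intervals: at least 98% means susceptible, 90 to 97% needs retesting, and below 90% means resistant.

If papers won't arrive in time, use CDC bottle assays for those two insecticides, calibrated against your colony, in all three districts. Buy another two dozen bottles either way, so washing and drying don't hold you up. Don't substitute tiles for the clothianidin bottles, as the same dose per area can be far weaker on tiles, even with MERO, making susceptible mosquitoes look resistant.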